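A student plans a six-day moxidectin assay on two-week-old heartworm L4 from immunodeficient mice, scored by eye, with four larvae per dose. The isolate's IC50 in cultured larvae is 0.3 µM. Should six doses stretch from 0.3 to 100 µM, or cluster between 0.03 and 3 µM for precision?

Clustering assumes that sensitivity measured in an artificial setting carries over to a natural one. Often it doesn't, and the organism proves tougher. Targocil, for instance, arrests staphylococci in broth, but for unknown reasons can fail to block their wall-polymer accumulation in serum at much higher doses.

With culture in place of broth, the clustered doses would all be too weak, yielding no IC50.

The broad series is better. Host-reared L4 are far less sensitive than cultured ones, probably because culture stunts development, and their moxidectin IC50 lies roughly at 50–65 µM. Use 0.3, 3, 10, 30, 60 and 100 µM with a solvent-matched control, after checking that the top doses stay dissolved. Confirm that responses straddle 50% before fitting.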